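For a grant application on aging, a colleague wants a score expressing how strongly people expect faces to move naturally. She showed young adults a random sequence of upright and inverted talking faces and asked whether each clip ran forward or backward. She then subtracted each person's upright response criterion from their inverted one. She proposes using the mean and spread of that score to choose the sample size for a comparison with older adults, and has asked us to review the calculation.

The natural first move is to put those numbers into a power calculator. That could size an entire project around a product of trial order. When orientations alternate unpredictably, upright faces may attract "forward" answers simply because both seem normal. An age difference might then reflect susceptibility to that association. Response time is no safe substitute, since switching may slow inverted trials more.

Before fixing the sample size, she should run a control with upright and inverted faces in separate blocks, divided by a break, with half the participants receiving each order. Playback direction should stay balanced and random. Because the evidence for this design effect is thin, she should ideally assign people randomly to blocked or mixed sessions of equal length and test the design-by-orientation interaction.

If the criterion difference survives blocking, she can plan from the blocked estimate. Otherwise, she has little basis for treating it as an expectation about faces. Her existing sensitivity comparison remains reportable, and it may be a better outcome, because the upright advantage generally holds under either arrangement.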